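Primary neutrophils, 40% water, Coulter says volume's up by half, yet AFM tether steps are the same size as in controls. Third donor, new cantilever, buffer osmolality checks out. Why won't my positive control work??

Most likely you haven't used up their spare membrane. A 50% volume increase needs only about 30% more surface area, and neutrophils hold enough in their wrinkles to roughly double it. They can therefore swell convincingly with little change in tether force, and another donor won't fix that.

Mild swelling does raise tension under some conditions, so check where the rise begins in yours. Try 50%, 60% and 70% water, keeping calcium and magnesium constant. Even 50% may leave the force unchanged, and I'd expect any clear rise toward the strong end, as the cells approach smooth spheres. That also brings them close to lysis, so include propidium iodide and reject leaky cells. Avoid blebs as well, because membrane detached from the cortex gives lower forces. Measure the same cells before and after if you can, and include an isotonic sham exchange.

The next possibility is timing. Neutrophils regulate their volume within minutes, so a prompt Coulter reading may not describe the cells you probe 20 minutes later. Run the Coulter at 1, 5, 10 and 20 minutes at your AFM temperature. If the volume holds, spare membrane remains the best explanation. If it falls, exchange the buffer with the cantilever already positioned, pull within the first few minutes, and use a fresh dish for each shock.

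Your pulling speed could also be hiding a change. At several µm/s, much of a neutrophil's tether force comes from membrane dragging past the cytoskeleton. Compare about 1, 3 and 10 µm/s, or hold a tether at constant length and let the force relax. Use the last step back to baseline after a flat plateau, which is your cleanest measure of a single tether. A difference that appears only in slow pulls or holds points to drag.

If you just need to show that the assay detects a change, use about 1 µM latrunculin A for ten minutes against matched DMSO. It should clearly lower tether force and is more dependable than swelling. Put a dish in your next session anyway, because if those steps don't shrink either, I'd check your noise floor and step detection threshold.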